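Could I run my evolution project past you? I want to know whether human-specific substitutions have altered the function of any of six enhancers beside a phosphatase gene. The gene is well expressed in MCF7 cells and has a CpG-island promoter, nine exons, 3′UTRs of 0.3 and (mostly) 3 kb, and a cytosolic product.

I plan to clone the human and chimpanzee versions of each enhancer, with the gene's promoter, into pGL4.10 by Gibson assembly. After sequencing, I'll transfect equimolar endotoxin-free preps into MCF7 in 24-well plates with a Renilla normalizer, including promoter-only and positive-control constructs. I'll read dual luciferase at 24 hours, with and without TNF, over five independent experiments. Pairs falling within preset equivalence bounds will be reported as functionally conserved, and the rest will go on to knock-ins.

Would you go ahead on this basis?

Let's start with what makes the light. Firefly signal reflects how much finished, translatable message the plasmid produces. In pGL4.10, that message ends at a strong SV40 polyadenylation signal, so processing is efficient and we mainly measure transcription.

Several familiar worries are covered. We have the native promoter and a cell line that expresses the gene. A CpG-island promoter could mask a weak enhancer, but the promoter-only construct will show which pairs are active enough to compare. TNF could shift Renilla, but that should affect both species' constructs alike. Plasmids lack normal chromatin, which is an accepted limit of a first screen.

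The two 3′UTRs are harder to dismiss. They suggest that the gene chooses between polyadenylation sites, and the dominance of the long form suggests that the proximal site is weak and usually skipped. Enhancers can influence cleavage at such sites through factors recruited to the transcription machinery. A substitution could therefore change the isoform balance, and with it the message's regulation or localization, while barely altering transcription. Our SV40 site would process both versions efficiently, giving the same light we would see if nothing had evolved. Because equivalent pairs are dropped before the knock-ins, we would never discover the mistake.

I would go ahead with one addition. Test each pair, and the promoter-only control, in a companion reporter where the SV40 signal is replaced by the gene's full 3′UTR, including both polyadenylation sites and their downstream sequences. Measure the short-to-long ratio by 3′-end RNA sequencing, with and without TNF, since light alone cannot separate the isoforms. Pairs differing in either assay should advance, while active pairs equivalent in both can be called conserved for these functions in MCF7. I cannot say that any of these six enhancers acts this way, but I am fairly sure the present design would miss it, and so risks overstating conservation.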